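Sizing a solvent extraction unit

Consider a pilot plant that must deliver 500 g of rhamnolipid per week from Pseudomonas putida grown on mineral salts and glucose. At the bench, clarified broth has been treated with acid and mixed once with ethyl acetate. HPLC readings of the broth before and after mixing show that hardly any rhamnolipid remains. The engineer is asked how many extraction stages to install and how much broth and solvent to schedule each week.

The conventional calculation assigns everything that disappears from the water to the solvent. Its flaw is that there is a third destination. An interphase, probably made of proteins and peptides, can gather at the boundary and retain product. With the water almost wholly depleted, the solvent may hold only half the expected amount, and the plant would deliver half its quota. Further stages treating that water would gain almost nothing.

Design must instead begin with the pH that minimizes this layer, and with a direct assay of the extract.

First, set aside a feed sample and adjust the rest to pH 3.0 with HCl. Undo any overshoot with NaOH before adding solvent, because strongly acidic feed forms interphases just as underacidified feed does.

Second, combine five parts feed with one part ethyl acetate. Agitate at room temperature for 30 minutes at around 250 rpm, then centrifuge.

Third, inspect the boundary and measure each phase, since dissolved solvent changes the volumes. Recover the clear upper layer and hold any interphase until the balance is complete.

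Fourth, analyse feed, spent water and extract by HPLC. Multiplying each concentration by its volume gives the masses S, A and O, respectively. The design efficiency is R = O/S. Subtracting R from the apparent efficiency, (S − A)/S, estimates the boundary loss, although this is an inference.

Fifth, repeat in triplicate across pH 2, 3, 4 and 5, and select the setting with the largest R and clearest separation. Evidence on the position and width of the optimum is sparse, so base the plant's upper and lower pH limits on its own feed.

Finally, calculate weekly broth volume as V = 500/(C × R), with V in litres and feed concentration C in grams per litre. Schedule V/5 litres of solvent. One stage suffices if A remains negligible, but confirm R at pilot scale.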